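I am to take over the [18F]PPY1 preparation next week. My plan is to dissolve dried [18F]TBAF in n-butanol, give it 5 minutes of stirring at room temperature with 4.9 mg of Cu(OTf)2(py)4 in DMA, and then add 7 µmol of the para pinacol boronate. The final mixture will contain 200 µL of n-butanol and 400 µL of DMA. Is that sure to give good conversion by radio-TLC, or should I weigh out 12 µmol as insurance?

I can rely on it for this reaction. Giving copper and fluoride those 5 minutes together roughly doubles conversion with exactly my precursor, loading and solvents, so I expect around 80%, even if individual runs vary. The reason for the improvement is unsettled, but the improvement itself is established. My proposed insurance would buy almost nothing, since 12 µmol performs about the same after a pre-stir and does worse without one. I will weigh out 7 µmol, hold it back until the timer rings, and then heat at 110 °C for 10 minutes.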